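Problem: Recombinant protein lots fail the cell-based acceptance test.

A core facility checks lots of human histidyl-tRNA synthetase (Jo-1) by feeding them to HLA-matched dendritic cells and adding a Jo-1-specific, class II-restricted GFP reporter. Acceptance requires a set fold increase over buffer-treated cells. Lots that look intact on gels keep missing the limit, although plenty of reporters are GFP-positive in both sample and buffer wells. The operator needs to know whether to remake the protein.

**Possible cause:** Dendritic cells make this enzyme for their own protein synthesis and may present it. The buffer wells would then contain antigen, compressing the ratio even for a good lot.

**Action:** Hold the lots and check the assay first.

1. Split both buffer-treated and protein-treated cells between HLA-blocking antibody and isotype, each at 10 µg/mL.
2. Run the same layout with that donor's monocytes (50,000 per well) or PBMCs (300,000), using 50,000 reporters overnight.
3. Add reporter-only, cognate peptide and irrelevant-TCR wells.
4. From percent GFP-positive cells, calculate protein minus buffer, and buffer with isotype minus buffer with blocker. Compare both with replicate variation and the irrelevant TCR.

**Interpretation:** A high buffer signal that drops with blockade suggests presentation of cellular enzyme. Keep the reporter, and assess lots on a presenter that gives a low baseline and a blockable rise with protein. GFP in reporter-only wells points instead to tonic activity.

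**Caution:** This cause is thinly documented, and alloreactivity or cross-reactivity can look identical. Confirm it using donors sharing only the restricting allele and knockdown of the enzyme in the presenters.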